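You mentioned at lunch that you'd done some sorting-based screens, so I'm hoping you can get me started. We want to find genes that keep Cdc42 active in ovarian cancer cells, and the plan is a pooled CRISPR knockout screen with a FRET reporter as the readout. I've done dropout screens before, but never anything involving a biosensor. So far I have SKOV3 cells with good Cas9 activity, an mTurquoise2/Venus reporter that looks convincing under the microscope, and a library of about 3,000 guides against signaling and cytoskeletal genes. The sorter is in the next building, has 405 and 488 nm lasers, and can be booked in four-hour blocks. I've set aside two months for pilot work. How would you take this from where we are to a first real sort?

I'd build the pilot around one test: can the sorter separate control cells from cells with low Cdc42 activity? Trypsinizing can drop a sensor for the related GTPase TC10 to baseline. Cdc42 in SKOV3 may differ, but a similar drop would leave your knockouts nothing to lower. So first image the reporter alongside active and inactive mutants, both attached and freshly lifted. Wild type needs to stay well above the inactive mutant.

On the sorter, excite at 405 nm, collect donor around 450/50 or 470/30 and FRET around 530/30, and use 488-excited Venus to gate a narrow expression window. Bring untransduced and single-color cells, plus both mutants. Follow FRET/donor for four hours after lifting. If it drifts slowly, harvest in staggered batches. If it collapses on lifting, staggering won't help and ice may not either. Test fixing the cells while attached, checking that you can recover single cells with the ratio intact and amplifiable guides.

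Spend the rest of month one making a stable, moderately expressing line. PiggyBac is a good choice because lentivirus can recombine the similar fluorophore sequences, unless one is codon-diversified.

In month two, find a GEF knockout that lowers the ratio in attached cells, spike those cells into controls and check that sorting enriches them. CDC42 guides are a poor control if the reporter carries its own Cdc42. If separation stays poor, switch to an arrayed imaging screen on attached cells.

For the real sort, transduce about 10 million cells at an MOI of 0.3, select, and sort on days 7 to 10. Collect the top and bottom 20%, aiming for 1.5 million cells each, so bring 20 to 30 million. Keep an unsorted sample, book one block for each of three independent transductions, and compare bins with MAGeCK. Your hits will enrich in the low bin.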